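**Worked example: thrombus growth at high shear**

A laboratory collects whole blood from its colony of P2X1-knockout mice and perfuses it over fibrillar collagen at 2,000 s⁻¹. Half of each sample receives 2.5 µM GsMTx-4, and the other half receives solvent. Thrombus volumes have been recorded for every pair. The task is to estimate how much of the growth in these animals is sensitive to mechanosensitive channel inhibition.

These mice lack P2X1, and that settles the choice of control. In ordinary blood, P2X1 assists thrombus growth, and GsMTx-4 at this dose suppresses its calcium responses by some 40%. The apparent mechanosensitive share can then be inflated unless both samples contain the antagonist NF449. Here there is no P2X1 for the peptide to inhibit, so the solvent control is sufficient. For each animal, compute 100 × (1 − treated volume/control volume), then summarise across animals. The result is the GsMTx-4-sensitive percentage of thrombus volume in this strain.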